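A brain imager would naturally assume that plotting MRI signal against nerve-fibre disorder reveals the effect of disorder. But disordered regions tend to hold less myelin, which also alters the signal, so the wrong explanation can win. Whenever two traits travel together, one can get credit for the other's work.

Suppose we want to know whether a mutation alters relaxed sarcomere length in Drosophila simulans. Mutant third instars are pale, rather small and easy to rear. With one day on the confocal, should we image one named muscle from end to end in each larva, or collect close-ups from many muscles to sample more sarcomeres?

Notice that size travels with genotype here, as myelin does with disorder, and may contribute to our measurement. In melanogaster, smaller third instars can have shorter sarcomeres. If simulans does likewise, the close-ups could give us a very precise false defect.

So take the whole muscle. Findings vary even in melanogaster, so plot sarcomere length against fibre length within each genotype first. Then fix a shared fibre-length window and compare larval means inside it. The 400–500 µm used for melanogaster ventral-longitudinal muscles will need re-establishing. Keep body-shape markers out of your controls, since Tubby shortens melanogaster sarcomeres, and measure crawling, because muscles that contract less can develop longer ones.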